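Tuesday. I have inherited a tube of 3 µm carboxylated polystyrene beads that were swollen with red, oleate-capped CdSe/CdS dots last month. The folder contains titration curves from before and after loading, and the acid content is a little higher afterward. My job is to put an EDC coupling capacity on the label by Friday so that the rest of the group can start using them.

Could I just copy the titration value? No, because it counts whatever protons can reach. These dots tend to settle at the bead surface despite being hydrophobic. They probably bind and block carboxyls there, while their oleate adds groups that titrate but cannot couple. After swelling, I might have only a third of the original capacity, so a figure from plain beads would mislead people too.

I need a reporter that I can attach to these very beads and then cut loose.

Tomorrow I will activate replicate 5 mg portions, loaded and plain, for an hour with excess EDC/sulfo-NHS in MES at pH 5. They will spend the night with N-APPA in pH 8 phosphate. I also need tubes without EDC, solvent-only swollen beads, and a higher reporter dose to check saturation.

On Thursday I will wash out free reporter, cleave for 45 minutes in 4 mM TCEP, pellet, and wash twice. Reading the pooled supernatants at 343 nm avoids bead scattering. The label gets 10⁶AV/(8,000lm) nmol/mg, using blank-corrected absorbance, volume in mL, path in cm and mass in mg.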